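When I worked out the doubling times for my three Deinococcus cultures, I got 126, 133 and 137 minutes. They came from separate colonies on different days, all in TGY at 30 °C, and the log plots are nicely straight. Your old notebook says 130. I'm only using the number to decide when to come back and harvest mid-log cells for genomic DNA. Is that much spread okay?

Yes, that spread is fine. Your cultures average 132 minutes and all fall within 5% of that, which is good agreement for separate colonies on different days and matches the notebook's 130.

Use 130 minutes for planning. Going from an OD600 of 0.05 to 0.4 takes three doublings, or about six and a half hours, plus any lag after dilution. Your fastest and slowest cultures would arrive only about half an hour apart, so check the OD a little early and harvest anywhere around 0.3 to 0.6. The exact point matters little for genomic DNA, and you can freeze the pellet and extract another day.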